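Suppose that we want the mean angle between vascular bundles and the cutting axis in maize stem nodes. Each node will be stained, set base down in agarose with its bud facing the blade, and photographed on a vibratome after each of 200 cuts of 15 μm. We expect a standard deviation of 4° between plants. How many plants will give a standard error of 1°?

The calculation assumes that each angle is sound, yet each rests on a long series of repeated operations. An error too small to see in one step grows large if every step repeats it, and replicates handled alike can all inherit it.

Here the step is a cut. In serial two-photon tomography, neighbouring planes can agree closely while the ends of a stack slip a few hundred microns apart, probably because the blade always pushes one way. Our vibratome should be suspected too. A slip of 1 μm per cut would tilt an upright bundle by nearly 4°, and with every bud facing the blade, we might report a consistent lean towards or away from the bud.

Sixteen plants give the desired precision, but first run a pilot block with fluorescent agarose beads, about 90 μm across, around the node. Make sure that the camera can see them, and aim for a few hundred per plane. Every slice through a sphere has the same lateral centre, so a centre that travels reveals drift. Match beads between consecutive planes, solve for all plane offsets together by weighted least squares, and plot them against depth. Unless the drift proves negligible, embed all sixteen nodes with beads, and subtract each stack's offsets before measuring its angles.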